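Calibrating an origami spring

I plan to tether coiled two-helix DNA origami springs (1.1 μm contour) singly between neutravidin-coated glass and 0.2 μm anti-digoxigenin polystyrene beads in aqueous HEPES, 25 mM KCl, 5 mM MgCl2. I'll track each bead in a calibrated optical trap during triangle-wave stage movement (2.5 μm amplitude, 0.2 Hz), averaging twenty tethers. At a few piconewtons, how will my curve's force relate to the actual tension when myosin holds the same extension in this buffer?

Your curve should give essentially the tension that myosin holds at the same extension, within the trap's calibration error and the variation between springs.

The calibration is done in motion while the motor holds nearly still, so drag or slow relaxation could in principle separate the two. Your stage moves at 1 to 2 μm/s, depending on how amplitude is defined. Even at that full speed, Stokes drag (6πηrv) on a bead of 0.1 μm radius is only about 0.002 to 0.004 pN. Allowing a few times more for the nearby glass and the spring itself still leaves it below roughly one percent of your force.

Relaxation would matter if it took about as long as the 2.5-second sweep. A micrometre-long DNA coil relaxes in roughly milliseconds, and a few piconewtons mainly bends and uncoils it, well short of the forces that pull duplexes apart. The spring is therefore effectively at equilibrium throughout. Expect the stretching and release curves to overlap, and use their average to convert myosin's extension into force.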